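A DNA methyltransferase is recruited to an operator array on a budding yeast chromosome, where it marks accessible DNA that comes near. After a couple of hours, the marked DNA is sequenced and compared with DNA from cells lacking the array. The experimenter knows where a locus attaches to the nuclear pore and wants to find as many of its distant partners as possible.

The natural first choice is to insert the array beside the attachment site. However, stable marks accumulate wherever the enzyme travels, so detected partners reflect the space explored. A short tether should shrink that space while leaving adjacent DNA reachable. Local signal therefore stays strong as distant counts fall.

This mechanism is inferred, and the distances are empirical: within about 3 kb, expect several-fold to over tenfold fewer partners than at 6–9 kb. Place the array 7–9 kb from the nearest Mlp1 peak, and retest any low count obtained beside an anchor from there.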